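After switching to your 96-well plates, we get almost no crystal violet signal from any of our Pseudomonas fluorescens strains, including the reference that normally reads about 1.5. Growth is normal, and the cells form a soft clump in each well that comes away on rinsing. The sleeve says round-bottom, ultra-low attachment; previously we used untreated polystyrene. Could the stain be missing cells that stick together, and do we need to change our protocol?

The plates are almost certainly the cause. Ultra-low attachment wells are coated to prevent adhesion, so the cells stick to each other and rinse away. Crystal violet stains clumps well, but yours are lost before it can measure them.

- For attached biofilm, return to untreated polystyrene, ideally with your previous well shape, and keep your protocol.
- To confirm, run your reference strain and medium blanks in both plate types. It should read about 1.5 again on untreated polystyrene. If both stay low, try fresh 0.1% crystal violet.
- To measure the clumping itself, photograph the wells before rinsing or use a tube settling assay, since round bottoms also collect cells that simply sink.

Please repeat the affected runs, as those readings do not show that your strains are poor biofilm formers.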